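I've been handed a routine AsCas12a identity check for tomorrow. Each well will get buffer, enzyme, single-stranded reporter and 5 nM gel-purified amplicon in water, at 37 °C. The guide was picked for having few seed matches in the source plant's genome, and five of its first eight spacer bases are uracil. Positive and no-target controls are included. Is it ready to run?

That seed makes me ask whether anything competes for the enzyme, since a busy catalyst neglects its intended substrate. In DNA-break labelling, natural nucleotides probably outrun fluorescent ones, leaving some breaks dark.

For Cas12a, the competitors are background sites with a PAM and matching seed. Counting them isn't enough: at equal frequency, uracil-rich seeds tend to be slowed severalfold, and purine-rich, low-GC seeds much less.

But that requires abundant unrelated DNA. The plant genome was left behind during purification, and my target is essentially the only double-stranded DNA in the well. I'll keep this guide and run the plate as written, with its usual controls.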